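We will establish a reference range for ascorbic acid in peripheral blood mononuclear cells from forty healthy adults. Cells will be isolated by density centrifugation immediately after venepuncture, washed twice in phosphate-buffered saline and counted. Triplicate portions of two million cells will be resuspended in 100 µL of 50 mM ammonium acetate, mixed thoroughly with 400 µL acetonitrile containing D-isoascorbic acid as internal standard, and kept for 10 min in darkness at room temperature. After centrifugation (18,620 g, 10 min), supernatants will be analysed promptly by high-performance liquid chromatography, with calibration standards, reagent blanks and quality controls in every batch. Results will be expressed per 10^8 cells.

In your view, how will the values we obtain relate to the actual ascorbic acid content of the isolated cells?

Recovery depends first on whether the cells release their ascorbate. Any that remained intact would carry it into the pellet, and the internal standard would not reveal the loss. However, mononuclear cells have no wall, and they are dispersed in hypotonic buffer before being mixed into 80% acetonitrile, which rapidly disrupts membranes and precipitates protein. Ascorbate is small and mostly free in solution. Two million cells occupy roughly 0.5 µL against 500 µL of extract, so very little should remain in the pellet. A meaningful underestimate would require a tenth or more of the cells to escape the solvent, which is implausible after thorough mixing.

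Oxidation is a second possible loss. Isolation is immediate, ascorbate is kept reduced inside living cells, and extraction is brief, dark and followed by prompt analysis. Isoascorbate arrives with the solvent and oxidises similarly, so it should compensate for most of the small loss that occurs.

Platelets could act in the other direction, since they contain ascorbate but are not counted as mononuclear cells. Given their size, each residual platelet per cell would add roughly a few per cent. This matters only if the preparation remains platelet-rich, which low-speed washes limit and which can be seen during counting.

The values should therefore closely reflect the reduced ascorbic acid content of the isolated cells, within ordinary counting and chromatographic error, and sonication or freeze-thawing should add little. As a rough guide, an intracellular concentration of a few millimolar gives 1–2 nmol per portion, or 2–4 µM in the extract, which the calibrators should bracket. Multiplying the amount in the whole extract by 50 gives the content per 10^8 cells.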